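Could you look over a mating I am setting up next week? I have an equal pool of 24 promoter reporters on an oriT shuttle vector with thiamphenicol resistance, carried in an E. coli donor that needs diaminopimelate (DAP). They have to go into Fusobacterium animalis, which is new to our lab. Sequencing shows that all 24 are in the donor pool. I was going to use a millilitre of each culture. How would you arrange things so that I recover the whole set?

I would make two changes: give the recipient a brief ethanol treatment, and set the culture volume by cell count.

Untreated F. animalis yields only 10^-8 to 10^-7 transconjugants per recipient, so a millilitre will probably leave gaps. For a 95% chance of recovering k constructs, you need about k × ln(20k) independent transconjugants. For you that means roughly 150, or 1.5 to 15 billion untreated recipients, plus a margin for uneven pooling and sibling colonies.

Harvest and wash both partners in antibiotic-free medium. Hold the recipient alone in 12% (vol/vol) ethanol for 15 minutes, then wash it before adding the donor. This can improve efficiency around fourfold, whereas 15 minutes at 42°C is unlikely to help.

Pellet the mixture, spot it on Columbia agar with hemin, menadione and 300 µM DAP, and incubate anaerobically at 37°C for 18 to 20 hours. Select anaerobically without DAP on 5 µg/mL thiamphenicol, and genotype the colonies.

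Evidence across strains is thin, so first check total colony yield from treated and untreated halves of several cultures.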